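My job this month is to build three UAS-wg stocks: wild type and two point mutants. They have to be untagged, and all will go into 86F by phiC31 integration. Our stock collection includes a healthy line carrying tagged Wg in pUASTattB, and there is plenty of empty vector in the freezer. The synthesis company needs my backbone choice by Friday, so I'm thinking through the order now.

The usual choice would be pUASTattB, but it assumes that nothing is made until Gal4 arrives. Its minimal hsp70 promoter has some activity of its own, which probably explains why untagged Wg can kill injected animals as larvae or pupae. Wnt2, Wnt4, Wnt6 and Wnt10 carry the same risk. Our tagged stock tells me little, because a tag can change potency.

Some groups have made functional wild-type and mutant Wg lines with this very vector and site, while others have failed. I don't know my odds, and failure can persist through more embryos, diluted DNA and colder vials.

I'll specify a UAS attB vector with two flanking gypsy insulators for all three inserts, and mail it to the company if necessary. To see whether it works in our hands, I'll have a normal batch injected beside a harmless insert. Poor hatching in both would suggest needle damage. Later losses only with wg would send me towards a removable stop cassette, though that fallback is untested here.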